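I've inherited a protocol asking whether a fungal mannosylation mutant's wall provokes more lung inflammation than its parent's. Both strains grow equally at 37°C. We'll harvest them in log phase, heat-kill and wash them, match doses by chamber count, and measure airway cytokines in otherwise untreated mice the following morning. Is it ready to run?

Most people would ask whether altered walls distort optical density, but we're dosing by direct count. I do notice that strains matched in one mild environment are entering a harsher one, where hidden requirements can surface. Neurons, similarly, tolerate low glucose until a glycolysis inhibitor is added, possibly because their fuel use then falls too far.

Overnight, these mice will approach 38°C, enough to halt some mutants that look normal at 37°C. In persistence experiments that can pass for immune control, particularly as cyclophosphamide may relieve it by cooling mice about a degree.

But that requires a fungus that has to grow or survive in the animal. Ours are dead before dosing, with their walls already built. There is no growth for warmth to restrict, so I'll run the protocol as written.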